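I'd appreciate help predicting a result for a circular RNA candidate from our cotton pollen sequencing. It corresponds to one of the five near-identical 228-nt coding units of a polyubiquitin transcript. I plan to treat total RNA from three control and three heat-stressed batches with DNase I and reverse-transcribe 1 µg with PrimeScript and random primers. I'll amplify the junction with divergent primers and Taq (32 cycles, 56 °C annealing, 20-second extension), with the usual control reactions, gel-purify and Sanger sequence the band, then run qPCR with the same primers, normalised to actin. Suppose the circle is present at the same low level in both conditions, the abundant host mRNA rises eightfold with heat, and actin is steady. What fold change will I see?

Let's draw the host mRNA as five repeats, head to tail, and see what each reagent does to it. DNase removes the genomic copies but leaves this RNA intact. Random primers and PrimeScript copy it along with the circle. Template switching could create false junctions, but that is a minor source here, because we already have four real ones.

Our primers point away from each other within one unit, but they face each other across neighbouring units. The end of one repeat joined to the start of the next reads essentially like the back-splice junction. Taq will amplify that short product easily in 20 seconds, and a few mismatches are unlikely to stop it at 56 °C. The gel and Sanger trace will look convincing, while water and no-RT controls stay clean. Only a genomic DNA control that has not been DNase-treated would warn us, by giving the same band.

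We will therefore see roughly an eightfold increase, about three cycles after actin normalisation, because the abundant host swamps the unchanged circle. To measure the circle, we need to remove linear RNA with RNase R and verify near-complete depletion using host-specific UTR primers, or resolve the species on a northern blot. The original sequencing call needs the same check.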